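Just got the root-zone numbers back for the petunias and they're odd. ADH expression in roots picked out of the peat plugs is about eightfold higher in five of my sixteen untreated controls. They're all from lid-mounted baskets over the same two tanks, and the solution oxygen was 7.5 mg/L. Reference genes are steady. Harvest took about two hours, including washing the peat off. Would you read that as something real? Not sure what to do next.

It's probably real, and my best bet is waterlogged plugs in those two tanks. Roots inside saturated peat can be hypoxic even above well-aerated solution. Harvest is the other good candidate, since ADH can rise within an hour or two in roots left soaking, while reference genes stay steady.

I'd work through it in this order:

1. Plot expression against harvest order. If the five came late or soaked longest, suspect handling. Check whether they shared an extraction batch or qPCR plate too, and rerun them beside normal controls if so.
2. Compare solution levels and plug wetness across tanks. Look for baskets touching the liquid or catching airstone spray, and for roots clinging together, which can wick solution across a 1 to 2 cm gap and soak individual plugs. Look before lifting, since that can bundle roots, then weigh a few plugs with and without bundles.
3. If they're wetter, leave at least 2 cm below the baskets, correct any overfilling or splashing, and allow several days before resampling. Where roots are bundled, gently separate them or widen the gap, and see whether those plugs dry.
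4. Sample plug roots and free-hanging roots separately from suspect and normal tanks, ideally also before changing anything. Randomise the order and freeze each plant's roots within a couple of minutes. High ADH confined to wet plugs points to waterlogging, while its disappearance with fast harvesting alone points to handling.

Keep the five in your dataset and account for tank in the analysis. Check treated plants for wet plugs too, because that could mimic or mask a treatment effect.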